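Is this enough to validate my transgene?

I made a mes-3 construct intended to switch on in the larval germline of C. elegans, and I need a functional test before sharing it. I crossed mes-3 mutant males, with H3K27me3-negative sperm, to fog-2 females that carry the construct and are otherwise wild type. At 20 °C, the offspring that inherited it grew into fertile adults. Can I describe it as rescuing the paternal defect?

Not yet, because those offspring may have had no defect to rescue. Look at their siblings without the construct. If they are fertile too, the test says nothing about its activity.

Unmarked sperm are reported to cause sterility only when the mother is mes-3/+ and also homozygous for fem-2(ts). Yours are neither. With the sensitized mothers, even offspring with a working mes-3 copy are mostly sterile, so complete fertility should make you question the cross before crediting zygotic expression.

Start with mes-3(bn35)/hT2-GFP; fem-2(b245ts). Put L4s at 24 °C and collect their green daughters, checking that they give no self-progeny. Cross them to non-green males raised at 15 °C, using green brothers as control fathers, and keep the matings and broods at 15 °C. Once three independent experiments show high sterility specifically from unmarked sperm, introduce your construct and compare carriers with noncarriers of the same mes-3 genotype.

Nobody knows why this background matters, and direct comparisons are lacking. You could validate fog-2 by changing only that mutation. Either way, give the maternal genotype and temperatures with your claim.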